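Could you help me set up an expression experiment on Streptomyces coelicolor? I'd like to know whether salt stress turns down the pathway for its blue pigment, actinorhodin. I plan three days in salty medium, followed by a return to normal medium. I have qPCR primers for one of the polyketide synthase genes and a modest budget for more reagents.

The natural first move is to run those primers and call the answer pathway expression. Check them first. Genes of the microcystin cluster give conflicting RNA-seq readings in a nitrogen-starved Microcystis strain. Whether yours do under salt is an open question.

1. Add primers for a second synthesis gene and a distant tailoring or export gene, and check all efficiencies.
2. Grow at least three salted and three time-matched control cultures, recording pigment per unit biomass at each harvest.
3. Run qPCR on random-primed cDNA, including controls without reverse transcriptase.
4. For each gene pair, subtract one quantification cycle from the other within each culture. Estimate how far salt shifts that difference, with a confidence interval.

A shift shows that the readings disagree, without telling you why. In that case, assay every cluster gene alongside pigment through stress and recovery. Wide intervals call for more cultures. If the intervals exclude any shift large enough to matter, keep your marker for those three genes under these conditions, and measure the remaining genes before making a claim about the whole pathway.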